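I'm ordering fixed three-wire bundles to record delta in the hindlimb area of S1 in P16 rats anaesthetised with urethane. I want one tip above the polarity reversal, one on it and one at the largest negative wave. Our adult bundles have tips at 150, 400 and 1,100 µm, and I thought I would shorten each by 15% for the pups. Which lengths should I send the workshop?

Ask for roughly 200, 850 and 1,550 µm below the pia. At P16, delta reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. Layer thickness is already close to adult, but the middle-layer synaptic currents that lift the adult reversal to 400 µm are immature. Shortening the wires therefore increases the error, leaving your middle tip in positive waves. These targets are provisional, so before ordering, profile several P16 pups with a linear probe and a neck reference, and use their median reversal depth.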